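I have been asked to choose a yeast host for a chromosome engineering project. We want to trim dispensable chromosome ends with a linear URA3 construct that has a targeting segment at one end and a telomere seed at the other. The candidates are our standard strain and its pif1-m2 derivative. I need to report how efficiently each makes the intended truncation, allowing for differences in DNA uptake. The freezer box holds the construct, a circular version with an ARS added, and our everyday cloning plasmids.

I need a denominator that reflects only how transformable the cells are. The circular construct is tempting because it requires no repair, but it still carries the seed. A circle of this kind can give no transformants in pif1-m2 cells that readily accept an ordinary centromeric plasmid. Pif1 acts on telomeric DNA, so the repeats may hinder establishment or maintenance of the circle. With no colonies I would have no ratio, and with too few I would overrate the mutant and perhaps pick the wrong host.

The evidence comes from one fragmentation vector in S288C, and the mechanism is untested, so I should check how my own construct behaves.

1. I will take pRS316 as the reference, since it has CEN/ARS and URA3 but no telomeric sequence.
2. I will pilot both circles in both hosts. I will plate the whole pif1-m2 transformation with the seeded circle undiluted, without expecting that to rescue it, and use the pilot to set the other dilutions.
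3. I will split each competent preparation, giving one portion 100 ng of linear construct and another 100 ng of pRS316.
4. I will inspect the raw counts. If both circles fail, I will suspect competence or selection. If only the seeded one fails, and only in the mutant, I will suspect a plasmid incompatibility, which tells me nothing about truncation.
5. I will divide each count by the fraction plated, and use PCR to estimate what share of the linear-construct colonies have the intended truncation.
6. I will calculate efficiency as corrected linear-construct colonies times that share, divided by corrected pRS316 colonies.
7. I will do this for both hosts in at least three independent experiments.

The standard strain must go through the same procedure. If pRS316 transforms better than the seeded circle, it lowers the ratio, and using it for only one host would create a false difference.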